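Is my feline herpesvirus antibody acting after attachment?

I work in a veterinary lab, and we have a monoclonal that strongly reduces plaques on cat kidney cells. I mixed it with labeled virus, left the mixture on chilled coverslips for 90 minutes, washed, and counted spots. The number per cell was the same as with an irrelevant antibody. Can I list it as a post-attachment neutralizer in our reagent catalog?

Not yet. Chilled cells may reveal only initial tethering, and an antibody can leave that intact while halving retention at 37°C. Give cells the pretreated virus at 37°C for 20 minutes, change to medium containing the same antibody, and fix 100 minutes later. Count surface and internal particles together. Using separate capsid and envelope labels, also score the fraction of capsids lacking envelope. Your description fits if totals hold steady while that fraction drops. Fewer particles suggest weakened attachment, though this is sparsely documented, so check earlier times for degradation.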